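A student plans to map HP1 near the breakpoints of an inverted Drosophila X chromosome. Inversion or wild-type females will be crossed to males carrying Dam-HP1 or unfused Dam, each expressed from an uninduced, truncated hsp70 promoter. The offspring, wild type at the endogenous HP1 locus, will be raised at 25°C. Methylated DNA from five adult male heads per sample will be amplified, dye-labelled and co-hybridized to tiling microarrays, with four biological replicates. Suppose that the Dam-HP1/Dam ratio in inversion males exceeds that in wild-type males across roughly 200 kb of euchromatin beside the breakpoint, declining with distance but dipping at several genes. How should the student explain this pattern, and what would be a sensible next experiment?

I'll follow the signal from the fusion protein onward. Sons receive their X from their mothers, so the cross puts the intended chromosome alongside Dam-HP1. Could that extra HP1 drive spreading itself? Heterochromatin is dosage-sensitive, but the fusion would need to add an appreciable fraction of the endogenous pool. An uninduced, truncated hsp70 promoter at 25°C should supply only traces, and both genotypes receive the same construct, so I dismiss that explanation.

Next, methyl marks accumulate where the fusion visits, and methylated fragments are cut, amplified and hybridized. Fragments could be underrepresented because of poor accessibility, sparse GATC sites or reduced copy number. Those effects largely cancel against unfused Dam in the same genotype, and the wild-type comparison removes shared sequence biases. They are unlikely to manufacture a 200 kb gradient, although dips supported by only a few weak probes deserve checking. What does get lost is cell identity, since whole heads average cells with and without HP1 at this region.

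I would explain the pattern as HP1 spreading from pericentric heterochromatin that the inversion has placed beside euchromatin, weakening with distance, as in position-effect variegation. The dips suggest that genes differ in susceptibility, perhaps through active promoters or boundary elements, without proving either mechanism. Next I would measure transcripts from HP1-rich and dip genes in inversion and wild-type heads, then repeat expression and DamID with reduced Su(var)3-9 dosage. I would expect the domain to weaken and silenced genes to recover, though some HP1-bound genes may never have been repressed.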